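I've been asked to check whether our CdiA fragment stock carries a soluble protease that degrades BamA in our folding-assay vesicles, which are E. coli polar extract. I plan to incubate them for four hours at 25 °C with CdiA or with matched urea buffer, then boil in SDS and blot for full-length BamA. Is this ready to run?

Urea might loosen BamA, but both tubes get the same amount, so that is controlled.

I do notice that a membrane picked for one of BamA's jobs is meeting a partner that uses another. Such borrowing can mislead when the readout depends on the second job. CdiA apparently inserts itself after docking, and although extract supports barrel folding, it gives no detectable CdiA self-cleavage. For that measurement I would need DMPC.

But I am scoring BamA's survival. CdiA will presumably stay uncut, and a contaminating protease doesn't need it to insert or cleave. These are also the very vesicles I was asked about. I'll run the plan as written, and compare the full-length BamA bands.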